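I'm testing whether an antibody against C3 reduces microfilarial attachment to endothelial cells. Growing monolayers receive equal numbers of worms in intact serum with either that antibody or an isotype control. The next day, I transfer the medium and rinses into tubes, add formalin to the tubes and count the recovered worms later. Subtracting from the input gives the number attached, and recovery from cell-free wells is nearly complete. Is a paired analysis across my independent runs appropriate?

It is. Formalin becomes a problem when endothelium is fixed before worms bind, which can inflate attachment tenfold or more and makes unfixed, verifiably inactive cells the proper inert control. Yours touches only worms already collected in tubes, so proceed as planned. Compute ln(attached with anti-C3/attached with isotype) per run, then back-transform the mean and its t interval. An interval below one supports inhibition. The fixation effect is not consistent across labs, so check it against live and azide-treated cells if you ever adopt prefixed monolayers.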